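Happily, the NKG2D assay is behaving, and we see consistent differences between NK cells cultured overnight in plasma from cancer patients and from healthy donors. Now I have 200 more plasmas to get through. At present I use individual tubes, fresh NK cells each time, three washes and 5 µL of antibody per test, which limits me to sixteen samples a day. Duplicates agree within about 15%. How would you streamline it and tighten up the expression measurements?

I'd move to 96-well plates and one cryopreserved batch of NK cells, which saves daily isolations and removes donor variation. First, run about twelve plasmas spanning your range by both methods, to check that thawed cells preserve the difference.

- Freeze enough single-use aliquots for the whole study. Rest thawed cells overnight and keep any cytokine constant, since IL-2 and IL-15 raise NKG2D.
- Seed about 50,000 cells per U-bottom well at your current plasma percentage. Filling edge wells with PBS leaves room for 24 plasmas in duplicate plus controls, so three plates a day means three runs.
- Titrate the antibody in 50 µL and choose a saturating dose, often well below 5 µL. Use one lot and a master mix with viability dye.
- Check once whether bound ligand, such as soluble MICA from patient plasma, blocks your clone and mimics receptor loss. Evidence for such masking is mixed, so compare staining with and without recombinant ligand preloaded on ice. If it falls, switch clones or pilot paired wells with and without a brief cold acid wash to strip ligand, checking viability and control staining.
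- Wash out the plasma before staining, then try two washes afterwards, using a multichannel pipette.
- Randomize patients and controls across plates, each carrying pooled healthy plasma, a known suppressive plasma, medium alone and an FMO.

Collect at least 5,000 live NK cells per well, using a plate loader if available and bead-standardized settings. Report median fluorescence, minus background, relative to that plate's healthy pool. Aim for duplicates within 10% and repeat those beyond 20%. Aliquot the plasmas into plate layouts beforehand to equalize freeze-thaws, and confirm a subset with two more NK donors.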